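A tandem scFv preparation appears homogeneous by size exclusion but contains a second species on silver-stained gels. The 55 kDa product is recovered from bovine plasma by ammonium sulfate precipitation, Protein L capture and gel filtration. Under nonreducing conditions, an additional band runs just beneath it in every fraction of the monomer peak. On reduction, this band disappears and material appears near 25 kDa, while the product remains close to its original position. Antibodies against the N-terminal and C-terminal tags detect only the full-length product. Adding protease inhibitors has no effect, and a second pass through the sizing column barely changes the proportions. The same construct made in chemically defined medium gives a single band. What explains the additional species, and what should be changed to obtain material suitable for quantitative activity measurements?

The likeliest explanation is a disulfide-linked bovine kappa light chain dimer from the plasma. At 45 to 50 kDa, it would coelute with your product, reduce to 25 kDa and lack both tags. Its absence from defined medium also fits. Although Protein L is listed as not binding bovine immunoglobulin, its eluates from plasma can contain kappa chains, IgG and albumin complexed with product.

A plasma-derived Fab fragment is the next possibility. Nicked product is unlikely, since it should retain at least one tag. Excise the band for LC-MS/MS, searching bovine sequences and your construct. Light chain alone indicates a dimer, while accompanying VH and CH1 peptides indicate Fab. Processing plasma without product provides a useful control.

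Further sizing will not help, so change the source or selectivity:

- Use the defined-medium material for activity measurements if you can make enough.
- Otherwise, add affinity capture through either tag, then finish with SEC. For a His tag, load in 10 to 20 mM imidazole, wash at 20 to 40 mM and elute at 250 mM.
- If the tags are unsuitable, use immobilized antigen or ion exchange with a shallow salt gradient.

If IgG is also present, pass the neutralized eluate over Protein G and keep the flowthrough, but don't expect this to remove kappa dimers. Exclude the early SEC shoulder, where albumin complexes tend to run.

Confirm removal on a silver-stained nonreducing 8% gel, then remeasure concentration and compare specific activity with the defined-medium preparation. If some kappa persists, check for assay interference with an antigen-negative control. The contaminant contributes to A280, so existing measurements probably understate your product's potency.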